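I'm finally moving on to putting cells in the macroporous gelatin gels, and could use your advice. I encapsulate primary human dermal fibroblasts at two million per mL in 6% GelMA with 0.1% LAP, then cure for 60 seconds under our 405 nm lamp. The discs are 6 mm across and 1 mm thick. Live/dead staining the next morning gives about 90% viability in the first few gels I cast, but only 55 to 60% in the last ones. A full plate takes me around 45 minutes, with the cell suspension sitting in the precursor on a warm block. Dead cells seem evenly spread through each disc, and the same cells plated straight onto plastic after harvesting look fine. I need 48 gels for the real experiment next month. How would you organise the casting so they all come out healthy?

I'd cast in small, freshly mixed batches, so that no cells spend more than about ten minutes in precursor. Your pattern points to the 45 minute wait, during which cells sit warm and unattached, with LAP that room light can activate. The good early gels suggest your recipe and cure are fine.

1. Plan six batches of eight. Each disc takes about 28 µL, so allow 300 µL and 600,000 cells per batch, or 3.6 million cells overall.

2. Keep the cell-free precursor at 37 °C, capped and wrapped in foil. Check that its pH is about 7.4, and measure the block temperature in a dummy tube.

3. Hold the cells as six aliquots in complete medium on ice. Spin each just before use (200 g, five minutes), remove the medium thoroughly and resuspend gently in warm precursor. If casting will run much beyond an hour, harvest a second flask halfway.

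4. Fill eight moulds, ideally with a positive displacement pipette, and cure them together if the lamp lights them evenly. Keep the interval from mixing to curing fixed, since it can affect pore size.

5. Put each batch into warm medium and the incubator immediately, and change the medium after 30 to 60 minutes to remove residual LAP.

6. Spread experimental groups across batches, so casting order can't masquerade as a treatment effect.

Before next month, do one full-length rehearsal and stain the first and last batches. Alongside it, hold one mix for 45 minutes as you do now, then cast it next to a fresh mix. If only the held mix suffers, the wait is confirmed. If both do, check whether the lamp's output or the stage temperature rises with use, and whether the cell aliquots are still viable.

If spinning each batch is too slow, add one part cells at 20 million per mL to nine parts precursor made 1.11 times stronger. A helper preparing the next batch also saves time.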